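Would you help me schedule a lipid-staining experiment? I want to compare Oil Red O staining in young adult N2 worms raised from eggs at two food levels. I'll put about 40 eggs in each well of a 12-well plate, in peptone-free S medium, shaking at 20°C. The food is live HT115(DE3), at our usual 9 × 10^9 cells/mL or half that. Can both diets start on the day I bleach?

Yes, start both that day. A twofold food cut is a concern when larvae in liquid are eating heat-killed E. coli, where it can produce dauers instead of adults. Your bacteria are alive, and live food can be thinned about 30- to 40-fold before dauers form. Those are estimates from everyday worm culture, but halving sits far inside the live-food margin, and your wells are cool and uncrowded.

Make both suspensions from one bacterial harvest, preparing the lower concentration with an equal volume of S medium. Distribute eggs from a single bleach among replicate wells at each level, and follow your normal shaking and feeding routine. When the worms are young adults, at around three days, wash off the bacteria, then fix and stain both groups with the same dye preparation. Photograph them with identical settings, measure staining per unit body area, and compare the diets across independent cultures.

Go ahead and seed the eggs directly into the full and half rations.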